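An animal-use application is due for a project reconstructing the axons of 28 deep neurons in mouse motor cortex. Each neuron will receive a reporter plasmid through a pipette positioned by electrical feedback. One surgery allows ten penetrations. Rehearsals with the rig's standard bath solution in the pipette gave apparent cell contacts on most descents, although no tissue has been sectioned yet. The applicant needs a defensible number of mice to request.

Touching a neuron and labelling it are separate events, and the pipette solution can prevent the second while leaving the first intact. With saline or artificial cerebrospinal fluid, expect that you may recover nothing despite excellent contacts. Sodium entering the opened cell might be responsible, though this has not been tested.

Usable cells equal mice × penetrations per mouse × labelled neurons per penetration × usable fraction. Rearranging gives:

Mice = cells needed ÷ (penetrations per mouse × yield per penetration × usable fraction).

The rehearsal contact rate cannot stand in for yield. If yield is near zero, no number of mice suffices, so secure that term first.

1. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP at pH 7.3 and 290 mOsm. Include fluorescent dye and plasmid at 50–300 ng/µl, and filter.
2. Insert a 4–12 MΩ pipette under about 150 mbar, reducing this to 15 mbar at depth.
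3. Move 2 µm each second until resistance climbs over successive steps by 8–10%. Vent without suction. If resistance drops sharply, clear the tip and resume.
4. Record for 1–2 minutes. Probe silent contacts with single 2–5 ms, 10–200 nA pulses, discarding those that never spike.
5. Apply roughly −12 V in 0.5–2 ms pulses at 50 Hz for about one second.
6. Log sites at least 200 µm apart, and perfuse after 4–7 days.

Now assume about one labelled neuron per six penetrations, and a usable fraction of 0.7 to cover wrong layers and incomplete fills. Then 28 ÷ (10 × 1/6 × 0.7) gives 24 mice, or 27 with three pilots. Spike confirmation and tuning may improve yield, but do not count on that yet.

These expectations come from one laboratory's anaesthetised mouse cortex. Match pilot cells to logged positions and recalculate both rates. If the pilots are blank, examine the solution and plasmid first. If they show clusters, reduce the voltage.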